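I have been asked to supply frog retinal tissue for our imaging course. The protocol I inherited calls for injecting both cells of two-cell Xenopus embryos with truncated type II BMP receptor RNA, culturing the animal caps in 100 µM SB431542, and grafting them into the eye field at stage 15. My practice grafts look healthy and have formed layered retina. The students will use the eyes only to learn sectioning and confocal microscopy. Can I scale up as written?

This receptor can suppress Activin/Nodal–Smad2 signaling while only partly blocking BMP. If I were crediting the retina to BMP inhibition alone, I would titrate against phospho-Smad1/5/8 and phospho-Smad2, stay below Smad2 suppression, and perhaps find no selective dose.

But the course only needs tissue, and blocking both pathways favors retina in frog caps. I will scale up unchanged. Results vary between labs, so I will section a few grafts per clutch. Human stem cells would need testing with and without SB431542, since dual blockade can repress their eye-field genes.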